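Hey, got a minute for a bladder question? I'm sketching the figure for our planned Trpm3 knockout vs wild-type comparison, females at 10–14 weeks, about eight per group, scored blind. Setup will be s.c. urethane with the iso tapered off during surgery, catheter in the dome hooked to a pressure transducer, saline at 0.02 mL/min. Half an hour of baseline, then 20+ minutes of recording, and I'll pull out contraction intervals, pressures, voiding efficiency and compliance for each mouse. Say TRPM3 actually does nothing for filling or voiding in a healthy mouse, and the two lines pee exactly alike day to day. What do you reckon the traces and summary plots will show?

I'd expect the two genotypes to look alike. Each trace should show a slow pressure rise during filling, a sharp contraction with a void, and a return to baseline. At 20 µL/min, with roughly 50 to 200 µL needed to refill, you'd get a cycle every few minutes, up to about ten.

The thing that could undo that is the preparation, since an anaesthetised mouse with a catheter isn't voiding naturally. Urethane preserves the reflex but can lower voiding efficiency, the dome suture irritates the wall and reduces capacity, and the pump fills much faster than the kidneys do. Both groups get all of that, though. To create a gap, it would have to act differently without TRPM3. The channel does contribute to inflammatory pain, but a short saline recording after fresh surgery is a long way from established cystitis, and there's no good reason to expect urethane's action to depend on it. Tapering the iso and allowing half an hour to settle also help. As for hiding a difference, on your assumption there isn't one to hide.

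So the straightforward expectation holds. Sketch two similar sawtooth traces, then dot plots with one point per mouse for interval, pressures, voiding efficiency and compliance. The absolute values may differ from those of awake mice, and eight per group will give you a fair amount of scatter, but the groups should overlap with no consistent shift.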